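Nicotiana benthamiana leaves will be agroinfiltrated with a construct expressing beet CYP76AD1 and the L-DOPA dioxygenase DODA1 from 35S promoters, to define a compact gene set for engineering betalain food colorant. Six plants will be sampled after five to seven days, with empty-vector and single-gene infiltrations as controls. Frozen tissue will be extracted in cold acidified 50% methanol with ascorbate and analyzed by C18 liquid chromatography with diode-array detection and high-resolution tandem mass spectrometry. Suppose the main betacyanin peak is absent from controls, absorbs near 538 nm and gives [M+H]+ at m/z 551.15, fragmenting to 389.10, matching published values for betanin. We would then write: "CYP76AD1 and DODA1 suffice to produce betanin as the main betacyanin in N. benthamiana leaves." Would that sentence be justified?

Let's follow what the two enzymes can make. CYP76AD1 supplies L-DOPA and cyclo-DOPA, DODA1 supplies betalamic acid, and spontaneous condensation gives betanidin. Betanin also needs a glucose on the 5-hydroxyl, and neither enzyme puts it there, so the leaf must do that. This is compatible with saying the genes suffice in N. benthamiana, although the set might not transfer to another host.

Could the pigment be background or an extraction product? The empty-vector and single-gene controls deal with background, and cold acidified methanol will not attach a sugar. The loss of 162 from 551.15 to 389.10, together with the absorbance, makes a good case for a betanidin hexoside.

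But which one? Beet has a transferase that places the glucose at position 5, whereas you are relying on unidentified host enzymes whose preference you haven't established. Glucose at position 6 gives gomphrenin I, which has the same formula and the same 389 fragment. Its absorption maximum is only a few nanometers away, comparable to shifts between solvents and instruments. Isobetanin, the C15 epimer, also matches those values. High mass resolution cannot separate identical formulas, and six plants could all make the same alternative isomer. Betanin is plausible, but these measurements would look much the same if your main peak were one of the others.

What could distinguish them is retention, since a suitable C18 gradient resolves these isomers, and your comparison has no reference run on your own column. Red beet extract would cheaply supply both betanin and isobetanin, and you could use the leaf extracts already planned.

As it stands, then, the evidence would justify “a betanidin hexoside consistent with betanin.” Before naming the compound, run beet extract alone and co-injected with your sample, under conditions that separate betanin from isobetanin. If your main peak coelutes with betanin without a shoulder, write the sentence, adding that glucosylation is attributed to endogenous host activity.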